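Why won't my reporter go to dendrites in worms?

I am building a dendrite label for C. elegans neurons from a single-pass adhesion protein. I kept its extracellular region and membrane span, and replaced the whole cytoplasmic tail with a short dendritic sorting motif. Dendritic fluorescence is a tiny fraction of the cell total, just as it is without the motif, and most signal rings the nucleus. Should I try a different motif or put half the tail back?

Try one residue first. See whether your deletion removed a lysine or arginine just past the membrane span. These help seat the helix, and losing them may trap your reporter in the endoplasmic reticulum whichever motif you choose. Put the first one back, with and without your motif, and image those beside your current pair. Escape may take both, so failure of the residue alone settles nothing. Adding half the tail would obscure what mattered. This fix is known from just one receptor and may be partial, but it only costs two constructs.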